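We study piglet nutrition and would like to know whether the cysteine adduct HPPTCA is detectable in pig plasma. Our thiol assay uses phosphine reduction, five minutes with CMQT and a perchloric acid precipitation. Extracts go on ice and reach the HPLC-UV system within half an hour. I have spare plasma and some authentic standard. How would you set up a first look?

Take the acidified mixtures off ice and give them five hours at room temperature before spinning, keeping them acidic with the surplus CMQT present. HPPTCA picks up its label gradually after acid addition, so your usual schedule could make it seem absent despite a normal cysteine peak. Once developed, the signal should hold for at least 48 hours. Treat spiked and unspiked plasma alike. The timing comes from one laboratory and needs confirming in pig plasma, so inject a spiked extract hourly and the next day. Judge detectability only after its peak levels off.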